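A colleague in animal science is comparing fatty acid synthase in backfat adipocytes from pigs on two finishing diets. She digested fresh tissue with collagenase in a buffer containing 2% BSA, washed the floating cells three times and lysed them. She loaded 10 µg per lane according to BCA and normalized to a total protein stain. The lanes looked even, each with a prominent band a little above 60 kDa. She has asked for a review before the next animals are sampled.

The main change is to remove BSA from the whole isolation, starting with the digest. The prominent band is probably albumin, which washing does not dependably clear. A mere 5 µL of her buffer holds 100 µg, a large amount beside the scant protein in fat cells. Both BCA and the stain include it, so even lanes can conceal unequal cellular loads. With an albumin fraction f, she has really loaded 10 × (1 − f) µg, and her enzyme values are correspondingly low.

For the next animals, she should proceed as follows.

1. Make a pH 7.4 buffer of 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin, adding only 0.05% collagenase I.
2. Shake minced backfat in it for 45–60 minutes at 37°C and strain through 250 µm nylon.
3. Rinse the floating layer three times with DPBS containing 5 mM glucose and 50 µg/mL gentamicin.
4. Mix two volumes of cells with one of 1% SDS plus protease inhibitors. Spin for 10 minutes at 14,000 × g and recover the liquid beneath the lipid.
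5. Run about 10 µg and record total protein as soon as transfer ends.
6. Include a 2.5–20 µg series. Each lane's share of the combined signal, divided by its share of the combined load, should be about 1.

Evidence that yield is preserved is slight and may not extend to pigs. She should process halves of one sample with and without BSA, compare yields and blot for BSA. Any antibody band that follows albumin is suspect, particularly if she later probes for GLUT4, which runs just below it. Culture or functional work would need separate validation.

Her existing lysates may be usable against actin, once it is shown to be stable across diets, although a new reference cannot eliminate false bands.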